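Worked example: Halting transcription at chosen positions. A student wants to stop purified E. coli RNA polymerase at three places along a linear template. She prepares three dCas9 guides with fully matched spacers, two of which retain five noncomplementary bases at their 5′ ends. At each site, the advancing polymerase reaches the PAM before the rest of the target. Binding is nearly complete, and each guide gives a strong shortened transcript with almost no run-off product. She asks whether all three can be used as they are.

All three guides can be used as they are. The deciding consideration is which side of dCas9 the polymerase meets.

Extra 5′ bases matter when polymerase comes from the PAM-distal side. There it rezips the DNA bubble and removes the guide from the 5′ end. An unpaired tail weakens that block, probably by helping the RNA start to leave the DNA, whereas an extension that pairs with the displaced strand bridges the bubble and strengthens it.

On this template, polymerase reaches the PAM first. The collision is PAM-proximal, and the guide's 5′ end lies on the far side of the complex. Read-through in this orientation is normally close to zero, with or without such changes to the guide. The faint run-off signal is just what the student should expect, and neither trimming the tails nor adding a bridge is called for.

She should proceed in the ordinary way: bind dCas9 to saturation, chase for a fixed time, and confirm each stop position from transcript length. A reaction without dCas9 provides the full-length reference.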